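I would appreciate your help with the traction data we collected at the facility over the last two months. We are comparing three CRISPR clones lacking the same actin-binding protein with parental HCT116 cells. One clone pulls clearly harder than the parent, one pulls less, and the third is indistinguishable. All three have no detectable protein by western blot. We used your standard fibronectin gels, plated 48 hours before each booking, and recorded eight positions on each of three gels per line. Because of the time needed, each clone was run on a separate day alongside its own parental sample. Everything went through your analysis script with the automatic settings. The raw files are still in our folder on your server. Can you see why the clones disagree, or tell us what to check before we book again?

My best bet is clonal variation unrelated to the knockout, but clone and day are confounded, so rule out the analysis and session differences first. I haven't examined your raw files, and these checks need no new booking:

- Compare the three parental samples, using one mean per gel. If they differ as much as the clones do from their parents, day or gel variation could explain the result. Each clone currently has just one independent experiment.
- Reprocess everything with one window size and regularisation value. If the automatic settings choose these per image, they can shift traction magnitudes. Check whether raw bead displacements show the same ranking.
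- Compare colonies of similar area and cell number, since growth differences over 48 hours can change traction. If cultures were near confluence, plot absolute traction against coverage for each line. Traction can drop steeply as some epithelia close, so if only your parent does this, similar clones could look weaker one day and stronger another.

If the disagreement survives, sequence the edits and blot with an antibody against another region, as truncated protein can escape detection. Compensation by a related protein could also vary between clones.

For the next booking, run all four lines together on each of at least three days, using one gel batch and a rotating imaging order. One gel per line with eight positions is less work per day than your current design. If coverage seemed to matter, run each line at both about 80% and full closure.

Should the clones still differ, re-express the protein in each, or use acute knockdown or a pooled knockout. Several control clones would show how much variation cloning alone produces.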